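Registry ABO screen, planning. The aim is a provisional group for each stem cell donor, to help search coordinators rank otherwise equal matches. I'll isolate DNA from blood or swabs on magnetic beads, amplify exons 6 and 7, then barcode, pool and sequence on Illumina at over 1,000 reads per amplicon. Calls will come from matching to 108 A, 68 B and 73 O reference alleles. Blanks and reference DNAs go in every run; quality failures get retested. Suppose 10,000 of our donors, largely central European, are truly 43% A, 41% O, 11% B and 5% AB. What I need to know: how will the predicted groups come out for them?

Exons 6 and 7 encode most of the transferase and contain the variants that matter most in central Europeans. These include c.261delG for common O alleles, c.802G>A for the main non-deletional O allele, and the substitutions distinguishing B from A. A thousand reads per amplicon is ample for seeing both alleles.

One risk is that separate amplicons leave phase uncertain, so a rare hybrid can mimic a common allele pair. Choosing the common pair will nearly always be right in this population, and many remaining ambiguities give the same blood group anyway.

Another is that changes outside these exons, or Bombay status at FUT1, can weaken or abolish an antigen that the sequence predicts. Shifting a group's share by one percentage point would take a net 100 miscalls, whereas these causes should together produce roughly a handful to a few tens.

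The predictions should therefore come out close to 4,300 A, 4,100 O, 1,100 B and 500 AB, with probably 99% or more of called donors correctly grouped. That is adequate for ranking otherwise equal matches, with serology confirming the group when a donor is selected.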